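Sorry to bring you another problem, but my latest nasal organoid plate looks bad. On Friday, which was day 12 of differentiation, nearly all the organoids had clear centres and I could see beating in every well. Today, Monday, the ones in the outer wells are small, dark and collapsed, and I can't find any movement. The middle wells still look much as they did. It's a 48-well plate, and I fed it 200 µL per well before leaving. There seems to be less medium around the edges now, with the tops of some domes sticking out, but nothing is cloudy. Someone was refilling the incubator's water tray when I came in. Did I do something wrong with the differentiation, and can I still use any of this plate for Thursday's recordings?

This looks like evaporation, and your differentiation was probably fine. The water tray may have run dry, and 200 µL leaves little margin over a weekend. Edge wells lose water first, concentrating the salts and exposing the domes. The middle wells should still be usable.

1. Measure the medium left in a few outer and middle wells to confirm the loss, and ask whether the tray was empty. If the volumes are similar after all, check the incubator's temperature and CO₂ log.
2. Change to 300 µL of fresh, warm medium today, enough to cover the domes. Topping up alone would leave it too concentrated.
3. Exclude the collapsed wells, even if some recover, and note any others that lost noticeable volume.
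4. Feed again on Wednesday and check the middle wells for clear lumens and beating. Compare frequencies with earlier recordings or an unaffected plate at the same temperature.

If they pass, record on Thursday and note the incident, checking that losing the edges hasn't unbalanced your groups. If beating is slow or patchy, give them another few days or use the next batch. I'd repeat any important comparison on a fresh plate.

Next time, use only the inner 24 wells, fill the outer ones with sterile PBS, and give 300 to 400 µL on Fridays, checking the tray before you leave.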